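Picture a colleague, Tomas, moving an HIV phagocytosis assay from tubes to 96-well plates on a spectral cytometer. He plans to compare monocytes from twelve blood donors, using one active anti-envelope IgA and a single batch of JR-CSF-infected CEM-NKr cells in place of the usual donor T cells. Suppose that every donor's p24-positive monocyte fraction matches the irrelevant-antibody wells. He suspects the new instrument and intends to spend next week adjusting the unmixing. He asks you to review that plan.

Tomas changed the target along with the instrument, and the target deserves attention first. Primary monocytes can take up infected primary CD4+ T cells readily while showing no measurable antibody-dependent uptake of infected CEM-NKr cells. A spectral cytometer still depends on p24 reaching the monocytes, and unmixing cannot recover uptake that never occurred. His flat plate therefore says little about either the donors or the machine.

Labs have had differing outcomes with this line, which makes one diagnostic plate worthwhile. He should split one donor's monocytes between the two infected targets, at three monocytes per target for three hours. Each target needs wells with his active IgA, irrelevant IgA and no antibody. He should set the p24 gate on the last of these and subtract the irrelevant reading from the active one.

If both stay flat, antibody binding and monocyte CD89 are the next things to examine. If only the primary targets respond, or he has no room for the comparison, he should run all twelve donors against one shared batch of infected primary CD4+ T cells.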